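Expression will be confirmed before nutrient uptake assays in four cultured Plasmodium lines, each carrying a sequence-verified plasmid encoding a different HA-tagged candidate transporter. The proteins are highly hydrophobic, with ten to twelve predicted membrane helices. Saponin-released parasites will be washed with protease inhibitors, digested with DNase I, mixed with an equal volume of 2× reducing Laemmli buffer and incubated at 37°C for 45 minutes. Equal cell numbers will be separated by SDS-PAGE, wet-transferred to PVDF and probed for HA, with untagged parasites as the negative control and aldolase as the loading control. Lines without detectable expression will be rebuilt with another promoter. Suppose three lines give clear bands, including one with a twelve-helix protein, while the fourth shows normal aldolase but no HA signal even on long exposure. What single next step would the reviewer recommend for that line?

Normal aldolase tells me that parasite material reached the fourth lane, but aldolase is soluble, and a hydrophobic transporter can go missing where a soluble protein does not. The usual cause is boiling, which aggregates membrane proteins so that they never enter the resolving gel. These samples saw only 37°C, which is normally gentle enough. There is a small amount of experimental evidence, however, that an individual protein can be lost even at that temperature and be detectable without warming. Neither the frequency nor the mechanism is established, and I could not pick out a susceptible protein from its number of helices. Three clear bands therefore validate the reagents while leaving the fourth protein's behaviour open. A longer exposure would not help if too little had entered the gel.

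The next step I would recommend is a room-temperature preparation of that line. It needs a new pellet, as the warmed material may be beyond recovery. The DNase I step stays, because unheated lysates are viscous, followed by an equal volume of 2× Laemmli buffer for final concentrations of 2% SDS and 5% β-mercaptoethanol. After about 45 minutes at room temperature, it should be blotted beside untagged parasites handled the same way, again with a long exposure.

A specific HA band would let the line proceed to uptake assays. Only if that lane is also blank would I begin investigating other extraction conditions or the construct itself.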